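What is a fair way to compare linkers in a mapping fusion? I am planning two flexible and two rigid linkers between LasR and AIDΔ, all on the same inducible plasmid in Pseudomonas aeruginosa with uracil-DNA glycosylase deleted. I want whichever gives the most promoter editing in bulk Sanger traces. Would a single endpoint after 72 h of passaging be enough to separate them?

I would move that endpoint forward. In your host, LasR–AIDΔ editing reaches its high point about a day into induction, and cultures passaged for longer show less, even though edits are inherited. At 72 h you could be ranking the linkers by how much signal remains after a decline, which need not match how well they do at their best.

Center the experiment on 24 h. A new linker might shift the timing, so induce three independent cultures per construct and keep pellets at 12, 24, 36 and 48 h. From each, Sanger-sequence bulk PCR products of the same two or three known LasR promoters. Pick ones where you can actually see editing, as some real targets show none.

For a construct whose editing drops by more than the replicate scatter, record the peak value and its time. For one that rises or plateaus, record the maximum and the earliest time it is reached. Keep the linker with the best maximum across those promoters, and harvest your mapping cultures at its recorded time.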